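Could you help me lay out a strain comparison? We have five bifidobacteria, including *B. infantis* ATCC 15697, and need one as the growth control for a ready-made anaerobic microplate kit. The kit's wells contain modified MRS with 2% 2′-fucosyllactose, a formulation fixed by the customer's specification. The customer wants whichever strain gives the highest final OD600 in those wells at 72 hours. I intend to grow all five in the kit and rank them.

Go ahead and rank them at 2%.

That concentration can mislead when the aim is to grade how well a strain can grow on a sugar. ATCC 15697, in anaerobic microplates of modified MRS, reaches its highest final OD at 0.4–0.8% 2′-fucosyllactose and only a little over half of that at 2%. Your customer, however, has fixed the formulation and wants the most turbid culture in it. A strain that would do better with less sugar will never meet that condition in the kit, so a concentration series could not change your choice.

1. Grow the five precultures in the same medium to a similar stage. Wash the cells in reduced, sugar-free medium so that they carry little carbohydrate with them.
2. Let the kit plates equilibrate anaerobically, then inoculate every strain at the same starting OD. Use three independent precultures per strain, and spread their wells across the plate.
3. Leave some wells uninoculated to serve as blanks and contamination checks.
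4. Incubate anaerobically for 72 hours at the kit's specified temperature, sealing the plates as the customer will.
5. Resuspend each well and read OD600. If a culture exceeds the reader's linear range, dilute it and read it again.
6. Subtract the blank, correct for any dilution, and calculate each strain's mean and spread across precultures.
7. Report the ranking as final OD600 at 72 hours in the kit medium with 2% 2′-fucosyllactose.

Choose the strain with the highest mean. If the top two are indistinguishable, take the one that varies less between precultures.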